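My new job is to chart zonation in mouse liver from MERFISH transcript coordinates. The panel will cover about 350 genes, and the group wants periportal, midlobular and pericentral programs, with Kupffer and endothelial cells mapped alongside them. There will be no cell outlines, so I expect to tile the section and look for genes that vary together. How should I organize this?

Independent component analysis can find the programs, but I should not assume that the smallest tiles will serve it best. With similarly sized panels in mouse brain, 10 µm tiles can devote many components to lone genes, while 40 µm tiles still recover scattered cell types. For liver, that only tells me to check, particularly as wide tiles could blur the narrow ring around each central vein.

I will tile one section at 10, 20 and 40 µm and hold everything else fixed. That means a five-transcript minimum, sctransform on all genes, 100 FastICA components oriented with the extreme weight positive, and kurtosis above 3. Then I will cluster on the interpretable components.

I will note how many components have just one gene with an absolute loading z-score of at least 3. What decides it, though, is whether Glul stays with other pericentral markers, whether Clec4f keeps its Kupffer companions, and whether clusters read as lobular zones. I will chart zonation at the smallest width that preserves both markers and clusters.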